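A yeast culture waiting for a free bioreactor can look perfectly steady. Yet I read that a longer wait in slow continuous culture can raise its sugar requirement and lower its survival once growth is nearly stopped. Nobody knows why. What I take from this is that apparently equivalent cells can differ because of their recent past.

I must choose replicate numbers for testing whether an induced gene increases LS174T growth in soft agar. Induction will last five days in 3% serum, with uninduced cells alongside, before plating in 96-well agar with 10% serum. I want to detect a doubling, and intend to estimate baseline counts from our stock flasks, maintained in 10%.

My estimate and my experiment would use cells with different pasts, which a shared assay may not equalise. Induction is my version of the yeast's wait. Stock cells would overstate the baseline, so I would be planning to detect a doubling of almost nothing.

Matching the wait is only part of my remedy, because two matched arms can both be suppressed. Five days in 3% serum nearly eliminates LS174T colonies, and 10% in the agar does not bring them back. I will pilot untreated cells after both precultures and choose density and replication from those counts. The experiment will include induced and uninduced cells at each serum level, analysed as differences in colonies per viable cell. A gain only after 3% might just be an old ability restored.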